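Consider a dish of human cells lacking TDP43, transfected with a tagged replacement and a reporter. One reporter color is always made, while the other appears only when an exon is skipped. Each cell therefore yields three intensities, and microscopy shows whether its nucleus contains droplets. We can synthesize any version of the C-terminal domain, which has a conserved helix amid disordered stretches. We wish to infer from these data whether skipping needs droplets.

Both reporter colors scale with reporter dose, so the ratio R = skipping signal / constitutive signal cancels that dose. What remains depends on protein abundance E, possibly on condensation C, and on other molecular contacts M:

R = f(E, C, M).

A change in R can be assigned to C only if E and M stay fixed. Holding M fixed is the hard part. Replacing all aromatics outside the helix assumes that the helix supplies all of the domain's other contacts. However, two flanking tryptophans support skipping, by an unknown mechanism, while being dispensable for droplets. Removing them lowers R whether or not C matters. The procedure follows from this.

1. To disturb M least, count each aromatic type outside binding elements and change only the commonest to serine, widening only if condensation persists. Here, changing phenylalanines suffices. Keep the tryptophans, tyrosine and helix.
2. To expose M, mutate the rarer types separately. Low R with intact droplets suggests another role.
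3. To establish C, image at matched nuclear concentrations. If foci are too small, screen constructs with a fluorescent protein replacing the RNA-binding domains.
4. Confirm with purified full-length protein, spanning the physiological level of roughly 5 micromolar. Test with and without RNA, since a little RNA can restore slight condensation.
5. To fix E, plot R against tag intensity and compare at equal abundance. Wild type, a disordered-domain deletion and an RNA-binding deletion set the scale.
6. Because f differs among exons, check endogenous targets in stable lines near physiological expression.

If condensation were necessary, every noncondensing variant would fail. One that works, as the phenylalanine mutant largely does, therefore outweighs broader mutants that fail. The inference covers exon skipping in the cells tested. It leaves open submicroscopic assemblies, modest efficiency effects and neuronal functions.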